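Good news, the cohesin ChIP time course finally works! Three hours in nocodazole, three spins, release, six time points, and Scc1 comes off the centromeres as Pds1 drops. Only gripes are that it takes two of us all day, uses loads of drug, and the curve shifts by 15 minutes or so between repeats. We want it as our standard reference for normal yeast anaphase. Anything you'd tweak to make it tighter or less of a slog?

I'd change the synchronization before making this your standard. Your result is believable, but cells leaving nocodazole need time to rebuild a spindle and recapture kinetochores. That adds variable delay, and the arrest itself builds up pericentromeric cohesin. Many cells can also slip into anaphase after washout with the checkpoint still signalling, and Pds1 and Scc1 fall either way. So the curve probably describes a mixture of recovery and slippage rather than normal anaphase.

1. For a normal reference, release from G1. Treat MATa cells with alpha factor for about two hours (5 µg/ml with a top-up, or 50 ng/ml for bar1). At 25 degrees, pilot samples every ten minutes from 50 to 120 minutes, then choose six for ChIP. Add alpha factor back after budding to block the next cycle.
2. Replace the spins with filtration and prewarmed washes. This takes a couple of minutes and gives a sharper time zero. Keep the starting density and temperature constant.
3. Align repeats on a biological landmark, such as half-maximal Pds1 loss, and check it against spindle elongation. If the curves then overlap, your 15 minutes is just an offset.
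4. Split the work. Fix every sample for the same time, quench, wash and freeze the pellets, then do the ChIPs together another day. With tubes prefilled, one person can handle the sampling.

If sharp timing matters most, use MET3-CDC20 instead. Grow without methionine, arrest with it for about two hours, then filter into methionine-free medium. Spindles are already assembled and attached, so anaphase is usually tighter, with no drug needed. It costs you a strain construction and still involves a metaphase arrest, so compare it once against the G1 release.

Keep nocodazole for questions about checkpoint recovery. There, releasing from G1 into 15 µg/ml for about 90 to 120 minutes shortens the exposure, and trimming the culture to what six ChIPs need saves drug. The share that slips may vary with protocol, so check yours by filming Mad2-GFP with Clb2-mCherry. A Mad2 focus still present as Clb2 starts falling indicates slippage.

Before switching, freeze aliquots of one large metaphase sample and include one in every ChIP batch, so you can separate IP variation from timing variation.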